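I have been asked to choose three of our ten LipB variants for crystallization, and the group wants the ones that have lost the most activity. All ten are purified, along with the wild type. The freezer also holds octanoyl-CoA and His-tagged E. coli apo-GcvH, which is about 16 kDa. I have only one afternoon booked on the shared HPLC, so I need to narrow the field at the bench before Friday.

I should rank the variants on ordinary 12% SDS-PAGE, counting the lower GcvH band as product. An extra 126 Da sounds invisible, but this small acidic protein binds SDS poorly, and mass is a bad guide to its mobility. The octanoylated form runs visibly ahead of apo, for reasons that remain unproven. If I took the upper band for product, I would reverse the ranking and send off the most active enzymes.

I will incubate 5 µM of each enzyme with 25 µM GcvH and 75 µM donor at 30 °C. Aliquots go straight into SDS loading buffer, to 1× final, through the first half hour and at two hours. Before running them all, I need a mixture of apo protein and wild-type endpoint to give two clean bands. A no-enzyme lane will identify apo.

For each lane I will calculate lower / (upper + lower), leaving out LipB. The shift is established only qualitatively, so I will calibrate with known mixtures. The HPLC afternoon can then go to checking the slowest candidates, using separate aliquots quenched in 0.1% trifluoroacetic acid.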